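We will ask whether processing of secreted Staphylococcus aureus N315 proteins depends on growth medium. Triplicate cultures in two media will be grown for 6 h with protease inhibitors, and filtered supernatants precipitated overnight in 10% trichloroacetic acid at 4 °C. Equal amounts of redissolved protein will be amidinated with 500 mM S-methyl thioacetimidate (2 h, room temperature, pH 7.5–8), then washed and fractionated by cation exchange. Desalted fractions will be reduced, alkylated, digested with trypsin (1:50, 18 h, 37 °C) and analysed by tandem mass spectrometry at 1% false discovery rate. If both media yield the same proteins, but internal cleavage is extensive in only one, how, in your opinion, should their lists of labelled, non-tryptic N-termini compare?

The medium with extensive cleavage should give a clearly longer list. Both lists should share the mature N-termini left by signal peptide removal, with the extra entries mapping inside the same proteins.

Each cleavage exposes a new alpha-amino group, which is amidinated before digestion, whereas ends created later by trypsin remain unlabelled. Overnight exposure to trichloroacetic acid might seem a source of false termini, but peptide bond hydrolysis is very slow at 4 °C, the acid inactivates proteases, and both sets receive identical treatment. Some fragments will be too short to recover or identify, so not every cut will appear, but the design should show the difference reproducibly across triplicates.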